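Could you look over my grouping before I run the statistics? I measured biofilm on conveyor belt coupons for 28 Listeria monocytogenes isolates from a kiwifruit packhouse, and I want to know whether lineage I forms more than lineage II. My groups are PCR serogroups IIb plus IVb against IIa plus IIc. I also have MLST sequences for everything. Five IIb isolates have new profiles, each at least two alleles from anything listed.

The IIb marker, ORF2819, also occurs in some strains of lineage III, which can be common in packhouses. Your "lineage I" biofilm mean may therefore blend two lineages.

Place those five isolates before testing. Join each one's seven MLST sequences, align them with references from all four lineages, and make a neighbor-joining tree. Regroup by clear clustering, even where the PCR disagrees, and sequence the genome wherever support is poor or loci conflict. All five may prove to be lineage I, but any lineage III isolates belong outside your two-group comparison.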